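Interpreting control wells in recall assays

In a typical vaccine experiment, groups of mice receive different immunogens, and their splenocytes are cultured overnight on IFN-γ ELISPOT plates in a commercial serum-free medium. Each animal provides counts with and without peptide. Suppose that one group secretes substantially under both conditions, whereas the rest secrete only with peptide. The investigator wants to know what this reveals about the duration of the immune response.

A well without peptide still exposes cells to the medium. Proprietary formulations may contain albumin or other proteins, and can stimulate cells primed by just one immunogen. The resulting pattern resembles continuing activation in the animal, complete with quiet comparison groups.

The informative experiment is to test the same cells in two media. Divide every spleen suspension between the commercial product and protein-free RPMI containing 2 mM glutamine, 0.1 mM nonessential amino acids, and the usual sodium pyruvate and penicillin-streptomycin. This simple medium supports splenocyte recall for up to 24 hours. In each medium, culture 400,000 cells per well alone, with irrelevant peptide, and with matching peptide at 20 µg/mL.

The specific response equals matching-peptide spots minus no-peptide spots. When RPMI preserves this response but removes the background, the background is medium-dependent, and RPMI should be adopted throughout. Loss of both calls for viability and positive controls. Persistence in both media supports, without proving, activation in vivo.

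Evidence for this artifact is sparse and no ingredient has been identified, so each proprietary medium needs its own comparison.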